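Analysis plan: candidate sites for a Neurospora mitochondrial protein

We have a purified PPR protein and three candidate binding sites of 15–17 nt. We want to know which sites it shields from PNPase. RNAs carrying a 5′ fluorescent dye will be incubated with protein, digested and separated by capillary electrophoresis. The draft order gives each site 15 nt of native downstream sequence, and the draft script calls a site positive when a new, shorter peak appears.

**Substrates.** We will change the order so that each RNA ends 0–1 nt after the complete site, with a 3′ hydroxyl. PNPase engaged on a tail can degrade through a bound site, probably by displacing the protein, and about 8 nt may suffice. The draft design could therefore miss real sites, however well the capillary resolves them.

**Primary outcome.** We expect no shorter peak. After normalizing to a standard added once digestion is stopped, we will calculate:

Survival = full-length peak area with protein and PNPase ÷ full-length peak area with protein alone.

The denominator accounts for contaminating nucleases.

**Decision rule.** A site is positive if survival rises with protein dose, the RNA is degraded when BSA replaces the protein, and a nonbinding RNA of similar length and composition is unprotected. Partial survival counts. Negative RNAs will go to a gel shift before rejection.

**Follow-up.** Boundaries will be mapped separately with Dis3 on tailed RNAs. Evidence for the tail effect is thin and differs between labs, so we will check one positive site with and without its tail.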